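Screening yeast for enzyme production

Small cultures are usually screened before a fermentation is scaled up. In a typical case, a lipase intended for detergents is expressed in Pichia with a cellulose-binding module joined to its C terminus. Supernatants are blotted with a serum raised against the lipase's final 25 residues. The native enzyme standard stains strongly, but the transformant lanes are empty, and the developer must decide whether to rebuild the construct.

Before rebuilding anything, probe a duplicate blot with an antibody against the module or an internal lipase region. A band at the combined apparent mass shows that the fusion is present and the serum has missed it. Without one, production remains unconfirmed.

The standard proves only that the serum binds unfused lipase. Antibodies to a short tail may require its free carboxyl group, which fusion removes and SDS cannot restore. The frequency of this problem is unknown, so trust a serum's negative results only after it has detected that particular fusion.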